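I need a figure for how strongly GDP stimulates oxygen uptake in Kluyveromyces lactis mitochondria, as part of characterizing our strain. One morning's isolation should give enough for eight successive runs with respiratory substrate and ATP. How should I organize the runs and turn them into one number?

Before averaging, I should check that the runs are interchangeable. In fresh baker's yeast mitochondria on succinate and ATP, GDP roughly doubles respiration in the first run but adds only about a quarter afterward, so a pooled mean describes neither response. That may or may not carry over to K. lactis.

I'll start the fresh preparation with three identical GDP runs, noting their times since isolation. If all three match, I'll pool as usual. If the first stands out, I'll report it separately, repeat until consecutive responses agree, and average only the stable ones.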